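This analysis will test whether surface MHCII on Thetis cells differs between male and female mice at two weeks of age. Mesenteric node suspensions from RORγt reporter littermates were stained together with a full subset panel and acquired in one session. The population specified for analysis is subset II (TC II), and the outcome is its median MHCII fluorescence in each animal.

RORγt abundance differs among Thetis cell subsets, and TC I carry so little that a reporter gate loses a large share of them. This study concerns TC II, whose higher expression makes that gate suitable, so standard gating will be used.

From live, single CD45+ events, we will take lineage-negative, CXCR6−, RORγt+, MHCII+ cells and resolve TC II with the established subset markers. Reporter positivity will be defined against a non-reporter control. Each animal will contribute one median MHCII value, and the sexes will be compared with litter as a blocking factor.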